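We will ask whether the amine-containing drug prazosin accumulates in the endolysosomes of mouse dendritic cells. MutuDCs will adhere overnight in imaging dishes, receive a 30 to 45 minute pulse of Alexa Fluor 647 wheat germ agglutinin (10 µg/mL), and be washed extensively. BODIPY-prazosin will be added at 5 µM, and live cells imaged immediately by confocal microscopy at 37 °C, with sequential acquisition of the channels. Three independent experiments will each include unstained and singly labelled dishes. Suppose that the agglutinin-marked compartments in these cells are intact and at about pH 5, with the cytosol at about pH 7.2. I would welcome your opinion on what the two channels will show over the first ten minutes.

Green puncta should appear within minutes and brighten, largely coinciding with the fairly steady far-red agglutinin-marked compartments, against a fainter cytoplasm. Prazosin is a weak base with a pKa near 7, so its neutral form crosses membranes and becomes trapped by protonation at pH 5, giving a roughly 50-fold enrichment at equilibrium. Could BODIPY be doing the targeting instead? The dye is neutral and lipophilic, with no basic group to trap it in acid, so it would favour general membrane and lipid droplet staining. The protonatable group belongs to prazosin and is retained in the conjugate. Rapid overlap would therefore support endolysosomal accumulation of the drug, and your single-label dishes adequately cover bleed-through.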